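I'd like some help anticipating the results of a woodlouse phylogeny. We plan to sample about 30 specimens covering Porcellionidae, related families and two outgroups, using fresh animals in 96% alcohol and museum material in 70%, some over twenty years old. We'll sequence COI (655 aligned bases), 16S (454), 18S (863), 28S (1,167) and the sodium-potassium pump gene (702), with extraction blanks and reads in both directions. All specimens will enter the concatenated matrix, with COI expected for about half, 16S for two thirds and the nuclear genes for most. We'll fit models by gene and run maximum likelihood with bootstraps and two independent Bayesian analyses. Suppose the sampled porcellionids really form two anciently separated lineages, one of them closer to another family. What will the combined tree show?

An ancient split will be resolved mainly by the slower nuclear genes, since COI, and to a lesser extent 16S, tends to saturate at that depth. The patchy coverage deserves a thought, particularly as the old museum specimens will probably have the most gaps. Could it hide the split or create a false grouping? That would mainly be a risk if the lineages shared few sequenced genes, or if key specimens had almost no informative sequence. Here most specimens share the nuclear genes, which supply 2,732 of the 3,841 positions, about 70%. Both methods treat absent sequence as unknown, so shared gaps do not count as shared ancestry. A few poorly sequenced specimens may wander and lower support locally, but they are unlikely to overturn the backbone.

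I would expect the combined tree to show Porcellionidae as non-monophyletic, with two separate porcellionid clades, one grouping with the other family. Maximum likelihood and both Bayesian runs should agree on that arrangement, with good support provided the branch uniting that clade with the other family is not very short.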